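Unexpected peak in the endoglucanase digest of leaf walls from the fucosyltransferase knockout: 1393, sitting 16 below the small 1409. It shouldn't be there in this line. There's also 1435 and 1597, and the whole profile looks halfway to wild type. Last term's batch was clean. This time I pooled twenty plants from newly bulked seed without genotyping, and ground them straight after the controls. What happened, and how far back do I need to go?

My best bet is that the new seed includes wild-type or heterozygous plants, so you probably need to go back only to that bulking. As sodium adducts, 1393, 1435 and 1597 match XXFG, acetylated XXFG and acetylated XLFG, which together indicate real fucosylated xyloglucan. The 1409 could be sodiated XLLG or potassiated XXFG, but adducts can't explain away the whole set.

The likely causes, in order, are these:

1. The seed is mixed or segregating, through stray seed, outcrossing or a heterozygous parent. This best explains a profile halfway to wild type, and means reselecting homozygotes.
2. Control material carried over during grinding. It would take a lot to give this profile, but a poorly cleaned mortar could contribute. Grind mutants first, with fresh tubes and beads.
3. Samples were mixed during digestion or spotting, in which case repeating that step is enough.

To tell them apart, work through the following:

1. Redigest the existing wall prep alongside last term's material, wild type and an enzyme-only blank, using a clean target. If the new prep is now clean, the fault came after wall preparation. Peaks in the blank implicate the reagents or target.
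2. Meanwhile, genotype 20 to 24 individual plants or seedlings from the new seed for both alleles, with known controls. Any wild-type allele implicates the seed. Don't rely on the pooled powder, since either main cause would put wild-type DNA in it.
3. If all are homozygous mutant, profile a few individually with clean tools. Clean profiles point to grinding carryover or a harvesting mix-up.

If the seed is mixed, sow last term's stock or keep confirmed homozygotes, sleeve them and collect seed from each separately. One leaf is enough for a MALDI profile, so you can check each parent before bulking, and leaves from confirmed plants may rescue this experiment without regrowing. Unless the redigest is clean, exclude the pooled result, and flag any other work that used this seed.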